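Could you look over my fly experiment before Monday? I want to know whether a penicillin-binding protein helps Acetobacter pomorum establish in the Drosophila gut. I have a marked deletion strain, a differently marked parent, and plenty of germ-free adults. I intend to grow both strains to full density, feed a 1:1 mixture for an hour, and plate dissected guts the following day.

Feeding fully grown cultures is standard, but it can conceal a large defect, because some wall mutants are abnormal only while growing. Yours might get past the gut's stresses before it resumes division. Add a second group of flies fed both strains in exponential phase. Examine both inocula microscopically and match their doses by plating. For each fly, calculate the recovered mutant-to-parent ratio over the ratio actually fed, then compare log values between groups. Support for this effect is slim and comes from outside insects, so let that comparison decide before you call the protein unimportant.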